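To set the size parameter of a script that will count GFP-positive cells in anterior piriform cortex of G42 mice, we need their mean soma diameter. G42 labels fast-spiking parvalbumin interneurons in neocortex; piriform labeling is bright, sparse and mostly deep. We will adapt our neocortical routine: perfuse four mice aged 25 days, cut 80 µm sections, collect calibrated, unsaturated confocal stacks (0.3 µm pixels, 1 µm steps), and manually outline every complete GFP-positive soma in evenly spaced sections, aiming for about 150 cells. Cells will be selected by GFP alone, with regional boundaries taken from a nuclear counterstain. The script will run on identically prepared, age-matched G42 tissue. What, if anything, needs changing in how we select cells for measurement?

The first thing to consider is whether G42 labels the same cells in piriform cortex as in neocortex. It need not, since transgene expression can vary by region, and bright, sparse, deep labeling does not establish that cells are fast-spiking or contain parvalbumin. However, your script will count GFP-positive cells, so GFP alone defines exactly the population whose size you need. Adding a parvalbumin criterion could exclude cells the script is supposed to find.

Requiring complete somata could favor small cells, because large ones are more often cut at a section surface. For illustration, with a mean diameter of 15 µm and a standard deviation of 3 µm, the bias in an 80 µm section is roughly the variance divided by the remaining 65 µm, or 0.14 µm. Even substantial shrinkage in thickness would leave that too small to matter for a size setting.

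Brightness could also affect which cells you notice and where you draw their edges. But bright, sparse cells are easy to separate, your stacks are unsaturated, and a soma of that size spans about 50 pixels and many optical planes. Outlining every complete cell in evenly spaced sections leaves little room for picking favorites and includes the occasional superficial cell in proportion, while the counterstain keeps the boundaries independent of GFP.

Finally, the mean has to carry over to the tissue being counted. Age and processing can change both labeling and size, but you are matching both. With the spread assumed above, 150 cells give a standard error near 0.25 µm, somewhat more with variation among the four mice, which is ample precision for this purpose.

Nothing in your selection needs changing. Go ahead and measure by GFP alone, as planned.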